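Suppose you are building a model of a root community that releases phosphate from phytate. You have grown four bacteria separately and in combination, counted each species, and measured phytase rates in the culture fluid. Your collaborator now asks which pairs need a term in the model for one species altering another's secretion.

Measure every species' activity against final density in monoculture before adding any terms. Hold substrate and harvest time constant, and cover its counts both alone and in company. Check that supernatant rates add, then sum the curves at the mixed-culture counts. Only departures beyond your uncertainty are candidates for a term.

Why not multiply output per cell by abundance? Enzyme activity can plateau, so a species might lose half its cells and hardly any activity. You would build imaginary stimulation into your model. Keep the simple monoculture total alongside, too, because it may predict equally well.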